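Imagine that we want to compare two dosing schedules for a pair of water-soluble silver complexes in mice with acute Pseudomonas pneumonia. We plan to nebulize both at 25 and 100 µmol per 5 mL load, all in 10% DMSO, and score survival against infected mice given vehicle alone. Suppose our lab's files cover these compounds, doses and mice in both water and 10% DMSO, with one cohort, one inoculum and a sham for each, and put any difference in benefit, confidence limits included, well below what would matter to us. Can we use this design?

We can, but you should know why the solvent deserves a second look. Water-soluble silver compounds nebulized in 10% DMSO can lose survival benefit as the dose rises, while in water their benefit holds or grows. This is known for the silver carbene complexes SCC1 and SCC22 in one mouse model of Pseudomonas pneumonia, and the loss is large enough to make an effective dose look useless. Subtracting a DMSO sham is no guarantee against it. Sham mice receive no drug, so they cannot reveal anything that depends on solvent and dose together.

What would entitle you to share a vehicle? You would need low and high doses in both liquids, each liquid with its own sham, using one cohort and one inoculum. At each dose you would take benefit in DMSO minus benefit in water, and both confidence intervals would have to exclude a gap big enough to alter your decision.

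Now look at what we supposed was in the files. It is exactly that evidence, for the same compounds, doses and model. A meaningful interaction is already excluded, and repeating the water arms would spend mice on a settled question.

So we proceed in the ordinary way. First, prepare both complexes in 10% DMSO at the two planned loads. Second, randomize infected mice among the treatments and a concurrent DMSO sham for each schedule. Third, record survival at the same endpoint in every group. Fourth, subtract the matching sham's survival from each treated group's survival, and attach a confidence interval. Finally, compare those benefits between schedules for each compound and dose.

Our evidence would not stretch to a new drug class or a stronger DMSO mixture, but we are proposing neither. We run the whole experiment in 10% DMSO as planned.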